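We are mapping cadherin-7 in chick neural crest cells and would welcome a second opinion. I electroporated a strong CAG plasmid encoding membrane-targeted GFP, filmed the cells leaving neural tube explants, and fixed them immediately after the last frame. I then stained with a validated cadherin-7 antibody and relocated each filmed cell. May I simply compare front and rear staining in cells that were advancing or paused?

You may. An overexpressed cadherin reporter would need more thought, because its adhesive region and catenin-binding tail can disturb the migration being filmed. Such a reporter should lose both EC2–EC4 and its tail. Your plasmid, however, encodes only a membrane marker, and the antibody meets native cadherin after fixation, so nothing needs redesigning. Outline cells using GFP, subtract background, and divide the staining in each lengthwise third by the cell's total. Use the final movie frames to assign direction and to group cells as advancing or paused.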